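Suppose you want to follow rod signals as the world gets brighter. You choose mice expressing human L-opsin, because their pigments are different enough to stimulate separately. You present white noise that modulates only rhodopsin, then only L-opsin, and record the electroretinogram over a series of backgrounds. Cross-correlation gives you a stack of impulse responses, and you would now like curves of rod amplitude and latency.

Before measuring, ask which way each trace points. You might expect rods simply to fade, but around 2.5 to 10 photopic cd/m² the rhodopsin response can become a mirror image of the cone response, and nearly as big. Hunt blindly for a trough and you will measure an overturned cone-like peak.

So overlay each trace on your dimmest rod response and on that background's L-opsin response multiplied by minus one. Build your curves from the rod matches, and display the mirror images separately, as recorded. Laboratories disagree here, so test this in your own animals.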